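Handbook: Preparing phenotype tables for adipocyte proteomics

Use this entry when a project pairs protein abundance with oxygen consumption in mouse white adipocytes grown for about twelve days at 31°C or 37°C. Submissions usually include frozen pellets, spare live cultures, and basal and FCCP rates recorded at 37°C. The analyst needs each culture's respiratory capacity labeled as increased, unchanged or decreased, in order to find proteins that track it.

1. Measure both groups at 31°C as well before assigning labels. Warming can erase the cool-adapted cells' lead in FCCP-stimulated respiration.
2. Subtract rotenone/antimycin-resistant rates, normalize to DNA, and compare within each assay temperature, because temperature also changes control rates.
3. Record basal respiration separately, since its roughly 2.5-fold rise appears at either setting.
4. Label capacity and reserve "unresolved" if you have only matching 37°C maxima. Entering "unchanged" or "decreased" could misdirect the protein analysis.
5. Check each cell line, because evidence for this masking comes from one laboratory.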